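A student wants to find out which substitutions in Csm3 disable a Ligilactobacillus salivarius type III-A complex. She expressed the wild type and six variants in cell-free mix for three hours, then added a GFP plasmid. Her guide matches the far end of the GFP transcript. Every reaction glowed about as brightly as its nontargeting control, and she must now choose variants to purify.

**Can she classify any variant as disabled?**

No, because even the wild type failed. Pre-expression strengthens Cascade repression but can erase Csm repression, and late targets can also conceal activity.

**What should she change?**

Above all, she should add every plasmid at time zero and read immediately. She should also include several guides against early transcript sites, although that preference is provisional.

**When can she choose variants?**

She can compare them once the wild type gives (targeting − blank)/(nontargeting − blank) clearly below one. Variants remaining near one with that same guide become candidates for purification.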